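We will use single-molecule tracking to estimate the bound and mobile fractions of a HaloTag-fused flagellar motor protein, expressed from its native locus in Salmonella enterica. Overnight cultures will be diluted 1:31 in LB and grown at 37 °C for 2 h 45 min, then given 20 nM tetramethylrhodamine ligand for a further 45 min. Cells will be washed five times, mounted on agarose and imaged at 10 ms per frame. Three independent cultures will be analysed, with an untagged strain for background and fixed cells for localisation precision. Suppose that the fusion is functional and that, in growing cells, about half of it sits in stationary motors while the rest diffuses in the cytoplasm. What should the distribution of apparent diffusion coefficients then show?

Let's sketch the two states. A motor-bound molecule barely moves, so localisation error sets its apparent diffusion coefficient. With roughly 30 nm precision and 10 ms frames, we get about 0.1 µm²/s. A free fusion should give roughly 1 to 5 µm²/s, comfortably higher.

Could the ligand stress our cells and distort this? It would have to dismantle motors or largely immobilise the cytoplasm. We're using only 20 nM for 45 minutes, followed by five washes, and the chloroalkane is quite unreactive outside HaloTag's active site. Toxicity on that scale is very unlikely.

Could we miscount the states? Fast molecules blur and leave focus, while bound ones give longer tracks, so pooling every step would favour the bound fraction. In a thin bacterium at this frame rate, that should shift the weights moderately without hiding either population.

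We should therefore see two populations on a logarithmic axis: a slow peak near the fixed-cell value, mapping to spots at the cell envelope, and a broader mobile peak around one to a few µm²/s. Their weights should be roughly equal, perhaps tilted towards the bound state until we correct for track length and missed fast molecules.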